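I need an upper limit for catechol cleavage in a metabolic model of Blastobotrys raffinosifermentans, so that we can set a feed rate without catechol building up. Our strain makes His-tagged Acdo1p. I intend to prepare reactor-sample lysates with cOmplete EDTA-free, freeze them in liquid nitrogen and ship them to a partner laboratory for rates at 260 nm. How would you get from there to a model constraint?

Move the assay next to the reactor and measure lysate immediately, unfrozen and without the cocktail. Liquid nitrogen wipes out Acdo1p activity, and the tablet alone can leave less than a tenth, so your model would acquire a false bottleneck. Chilled overnight shipping would still cost about half.

Disrupt fresh cells in cold, EDTA-free buffer near pH 7.5. Express the background-corrected activity as units per gram of dry cells extracted, then multiply by 0.06 for mmol per gram per hour. Use that figure as your estimated ceiling.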